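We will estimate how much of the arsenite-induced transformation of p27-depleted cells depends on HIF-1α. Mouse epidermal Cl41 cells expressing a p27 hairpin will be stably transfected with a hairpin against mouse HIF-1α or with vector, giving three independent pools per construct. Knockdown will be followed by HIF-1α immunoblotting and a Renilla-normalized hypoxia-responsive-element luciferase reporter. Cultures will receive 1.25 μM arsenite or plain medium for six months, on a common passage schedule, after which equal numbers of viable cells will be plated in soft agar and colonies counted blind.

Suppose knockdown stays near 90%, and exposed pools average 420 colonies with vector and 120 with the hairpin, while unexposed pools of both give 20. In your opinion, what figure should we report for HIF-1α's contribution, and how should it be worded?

Your colony count responds to any cell that can grow without anchorage, so the spontaneous background has to come off first. Arsenite adds 400 colonies with vector and 100 with the hairpin. If HIF-1α were irrelevant and the hairpin specific, both would gain about 400.

Could the hairpin be acting through HIF-2α? The reporter responds to both factors, so it cannot separate them. However, a hairpin against HIF-1α is unlikely to silence its paralogue without a close sequence match, which is easily checked. HIF-2α would have to both fall substantially and drive much of the colony growth to explain this loss, and nothing here suggests either. A compensatory rise would tend to make you underestimate the dependence. An unrelated off-target effect would be shared by all three pools, so a second hairpin or rescue would strengthen the attribution, but it is not the likeliest explanation.

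A general inability to grow in agar could also mimic your result. If that were responsible, the unexposed hairpin pools should drop from 20 to about 6, and they do not. Because knockdown continues in the agar, though, the figure covers both acquiring and expressing the transformed phenotype.

I would report 75%, from (400 − 100)/400, with an interval based on the independent pools. You could write: "In p27-depleted Cl41 cells, approximately 90% knockdown of HIF-1α reduced arsenite-induced anchorage-independent colony formation by 75% after subtraction of unexposed controls, indicating that most of this response depends on HIF-1α." Avoid calling the remaining 25% HIF-1α-independent, since residual protein could support some of it.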